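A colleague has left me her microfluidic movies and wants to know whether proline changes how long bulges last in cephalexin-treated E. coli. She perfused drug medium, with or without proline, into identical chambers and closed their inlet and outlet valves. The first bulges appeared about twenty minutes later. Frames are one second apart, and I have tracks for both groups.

Perfusion can stretch apparent lifetimes when it detaches bulges, which then persist without growing. But these valves closed well before any bulge existed, so every bulge developed in still medium, in matching chambers. I can compare the groups as they are.

I will time each bulge from a radius of 0.2 μm to rupture, tally subsecond events separately, and censor any that are lost from view or remain intact at the end. Then I will send her survival curves, bootstrap intervals and a log-rank comparison.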